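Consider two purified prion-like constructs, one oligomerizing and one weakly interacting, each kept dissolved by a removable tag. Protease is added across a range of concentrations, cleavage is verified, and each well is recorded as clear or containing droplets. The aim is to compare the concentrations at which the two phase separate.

Droplets require both that concentration exceeds the threshold and that elapsed time exceeds the delay before condensation. A clear well therefore implies a subthreshold concentration only once that delay has passed. For weak constructs, it can last 10–12 hours beyond cleavage, so clarity at two hours bounds nothing.

It follows that the slowest construct sets the schedule: read both together after at least 12 hours. Concentration and conditions must stay fixed meanwhile, so seal immediately and control temperature. Since this duration does not guarantee equilibrium, reread at 24 hours and wait longer if either threshold drops.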